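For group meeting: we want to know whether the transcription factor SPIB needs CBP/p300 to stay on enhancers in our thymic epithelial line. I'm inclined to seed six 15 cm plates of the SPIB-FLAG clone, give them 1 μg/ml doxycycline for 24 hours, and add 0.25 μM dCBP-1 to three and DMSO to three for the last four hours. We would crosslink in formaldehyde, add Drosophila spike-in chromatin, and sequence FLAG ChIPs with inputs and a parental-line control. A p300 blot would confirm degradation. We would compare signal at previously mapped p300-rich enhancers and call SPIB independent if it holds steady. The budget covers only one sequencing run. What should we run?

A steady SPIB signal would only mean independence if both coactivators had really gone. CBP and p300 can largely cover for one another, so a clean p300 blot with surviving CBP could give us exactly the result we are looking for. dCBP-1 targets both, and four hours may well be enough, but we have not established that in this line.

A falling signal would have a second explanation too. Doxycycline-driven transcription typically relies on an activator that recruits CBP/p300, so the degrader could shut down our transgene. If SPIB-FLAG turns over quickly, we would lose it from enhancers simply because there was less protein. Still, are we entitled to assume which way expression will move? There is some experimental evidence of more induced protein after treatment with this degrader, something that could only be discovered by measuring it. How widely that applies is uncertain, but it is the dangerous direction for us. Extra SPIB binding less well could give an unchanged ChIP signal, and we would announce independence with good replicates and a perfect depletion blot.

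What we need is equal protein, even if that takes unequal doxycycline. Before seeding the large plates, we should induce small cultures for 24 hours, add dCBP-1 or DMSO for the final four, and compare nuclear FLAG on a quantitative blot alongside CBP and p300. If SPIB levels agree, the doses stand. Otherwise, we adjust doxycycline in the degrader arm until they do, lowering it if SPIB has risen. We spend the sequencing run on three plates per arm at those doses, after verifying abundance and depletion in the same cells.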